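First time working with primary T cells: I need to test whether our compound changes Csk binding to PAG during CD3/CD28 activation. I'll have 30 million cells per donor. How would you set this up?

I'd immunoprecipitate PAG and blot for Csk, expecting binding to drop within minutes of activation.

1. Rest the cells, then pretreat with compound or matched DMSO for 30 to 60 minutes.
2. Use 4 million each at 0, 2 and 5 minutes per treatment, leaving 6 million for IgG and losses.
3. Coat with anti-CD3 and anti-CD28 on ice (5 µg/mL each), then crosslink at 37°C.
4. Stop with cold 2× lysis buffer, giving 1% NP-40 and 1% dodecyl maltoside to solubilize rafts, plus vanadate and protease inhibitors.
5. Save 5% to confirm activation by phospho-ERK, and compare Csk per recovered PAG across at least three donors, relative to unstimulated DMSO. If the compound leaves more Csk than DMSO only after activation, suspect blocked release, and check phospho-CD3ζ for an upstream block.

Pilot with vehicle first, dropping the 5 minute point if you need more cells per IP. Use a light-chain-specific secondary, because Csk runs beside the heavy chain.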